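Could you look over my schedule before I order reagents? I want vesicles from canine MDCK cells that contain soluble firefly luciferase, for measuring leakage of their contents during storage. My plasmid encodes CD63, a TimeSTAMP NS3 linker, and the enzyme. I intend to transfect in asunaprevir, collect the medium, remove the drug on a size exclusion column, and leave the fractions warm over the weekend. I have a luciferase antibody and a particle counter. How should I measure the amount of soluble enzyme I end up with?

The two bands you will see on a vesicle blot reflect what happened during production. CD63 carries the fusion into vesicles, and NS3 apparently cuts slowly enough that some cargo is sorted before it comes loose. Cells given no inhibitor can therefore secrete vesicles containing free cargo. Cells given asunaprevir secrete fusion that remains nearly all intact, even after purification and days of warmth. Trapped drug is a possible explanation, but it is unproven. Your schedule would probably leave the luciferase tethered, where it would report leakage poorly.

Here is what I would do.

1. Leave asunaprevir out from transfection onward. This is the change that counts most. Treat just one dish with 3 µM to mark the uncleaved band, and transfect another with unanchored luciferase to check for passive loading.

2. Collect at about 48 hours and purify. Use or freeze the fractions that day, and drop the weekend incubation.

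3. Blot cell lysates and equal numbers of particles. The unanchored lysate shows roughly where the free enzyme runs.

4. Calculate free/(free + fusion), but pick your production condition by free luciferase signal per particle. A highly cleaved batch can still contain very little enzyme.

5. Digest samples with protease, with and without detergent. Enclosed luciferase should survive unless the membrane is dissolved.

6. If there is too little free enzyme, make a fresh batch under changed conditions. Consider a Synechocystis DnaB mini-intein linker, with C1A to block N-terminal cleavage and S155D to favor release. Low doses and pulses of asunaprevir are untested, so they would have to beat your untreated dishes.

This advice rests on CD63 and Cre in HEK293-derived cells, and your enzyme and cell line could differ. Blot aliquots held for 0 and 24 hours at 37 °C to find out. Unless the free band grows, assume that cleavage ends at isolation.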